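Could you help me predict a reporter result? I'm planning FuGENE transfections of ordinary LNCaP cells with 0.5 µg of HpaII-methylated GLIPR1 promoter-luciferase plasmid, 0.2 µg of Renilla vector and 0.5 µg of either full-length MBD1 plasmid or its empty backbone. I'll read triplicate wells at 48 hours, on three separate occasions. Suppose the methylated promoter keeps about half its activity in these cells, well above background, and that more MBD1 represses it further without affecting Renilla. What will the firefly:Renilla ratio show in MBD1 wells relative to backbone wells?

I first ask what this kind of assay relies on. Methylation-dependent repression is easiest to see in readily transfected cells with little methyl-CpG-binding activity of their own, so that the methylated reporter still has room to fall. Ordinary LNCaP cells have their own methyl-CpG-binding proteins, which could silence the plasmid before extra MBD1 contributes anything. That would require activity near background or repression already saturated. Here, though, half the activity remains and more MBD1 represses it further, so these cells have the property the assay needs. HpaII methylase marks only CCGG sites, which fits that partial silencing.

The method also relies on a neutral reference. Full-length MBD1 can bind unmethylated CpGs through its third CXXC domain, so I would consider whether it lowers Renilla too. It would have to repress both reporters similarly to erase the effect, and you specify that Renilla is unaffected. The empty backbone also keeps total DNA equal at 1.2 µg.

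I therefore expect a lower firefly:Renilla ratio in MBD1 wells than in backbone wells. With backbone set to 1, MBD1 will fall below 1, corresponding to less than half the unmethylated promoter's baseline activity. The information given does not fix the size of that further drop.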